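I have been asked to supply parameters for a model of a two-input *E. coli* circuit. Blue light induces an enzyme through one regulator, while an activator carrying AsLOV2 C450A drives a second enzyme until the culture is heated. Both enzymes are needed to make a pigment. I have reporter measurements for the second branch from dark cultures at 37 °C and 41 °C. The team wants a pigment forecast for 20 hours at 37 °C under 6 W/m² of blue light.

My first impulse is to plug in the 37 °C measurement, since C450A cannot form the usual photoadduct. But that number describes darkness. The production run delivers 6 × 72,000 = 432,000 J/m², above the roughly 350 kJ/m² that can switch off this kind of hybrid. The light that induces the first enzyme will probably suppress the second.

I will therefore use the 41 °C dark value as a provisional stand-in for the illuminated branch, expecting something like a tenth of full expression or less. My forecast is poor pigment production, although yield need not fall in proportion to enzyme level.

The evidence for light switching covers few constructs, so I need our own number. I will request 20-hour reporter cultures, lit and dark, with liquid temperatures verified at 37 °C and with insert-free and activator-free strains alongside. After dividing fluorescence by density, I will scale the branch by the lit-to-dark ratio.

If that ratio is low, I will recommend chemical induction of the first enzyme so that production can run in darkness.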